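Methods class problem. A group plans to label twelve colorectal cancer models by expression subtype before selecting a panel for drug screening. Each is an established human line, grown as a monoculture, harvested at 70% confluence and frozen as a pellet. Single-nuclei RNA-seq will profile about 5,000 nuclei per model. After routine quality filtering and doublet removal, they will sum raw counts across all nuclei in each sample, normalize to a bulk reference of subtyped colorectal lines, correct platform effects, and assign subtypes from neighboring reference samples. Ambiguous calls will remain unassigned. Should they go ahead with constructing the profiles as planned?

Let's start with what the reference represents. Each bulk profile is an average over a population of cultured colorectal cancer cells, so we need a comparable average from each model. Summing raw counts gives us that, with nuclei contributing roughly according to their captured RNA. About 5,000 nuclei should supply millions of counts, making the sparsity of individual profiles unimportant for most subtype genes.

Could we be summing the wrong cells? In a tumor, fibroblasts and immune cells can drive a subtype call, particularly a mesenchymal one, though results differ between labs on whether including their nuclei pulls a tumor away from its bulk subtype. Here we have established monocultures, and our reference also consists of cell lines, so neither side has a stromal contribution. A line may contain several cell states, but the bulk reference averages over those too, and we want one label for the population that will be screened. Harvesting everything at 70% confluence also limits differences caused by crowding.

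Next we should ask whether nuclear RNA can stand in for whole-cell RNA. Nuclei are enriched for unspliced transcripts, long genes tend to be overrepresented, and cytoplasmic messages are depleted. An uncorrected comparison could therefore separate samples by method. However, these biases are largely gene-specific and shared across identically prepared samples, and the plan already includes normalization and platform correction. Subtypes rest on broad programs involving many genes, so modest residual distortions should mostly affect lines near a boundary.

That leaves the possibility of forcing a label onto an intermediate or poorly matched line. The group will leave ambiguous calls unassigned, which handles this appropriately. For choosing a screening panel, the likely cost is a slightly shorter list of labeled candidates.

We are comparing population averages of the same kind of material, with the main technical difference accounted for. The risk of misleading labels from this construction is low, and they should go ahead as planned.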